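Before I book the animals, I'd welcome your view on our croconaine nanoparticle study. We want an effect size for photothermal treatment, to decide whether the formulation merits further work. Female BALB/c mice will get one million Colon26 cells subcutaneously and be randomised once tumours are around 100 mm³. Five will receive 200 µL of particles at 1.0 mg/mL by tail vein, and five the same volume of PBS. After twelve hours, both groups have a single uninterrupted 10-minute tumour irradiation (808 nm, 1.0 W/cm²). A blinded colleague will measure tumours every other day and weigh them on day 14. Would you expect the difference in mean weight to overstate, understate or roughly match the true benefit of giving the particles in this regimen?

Croconaine absorbs strongly near 808 nm and releases that energy as heat, so particles that reach the tumour over twelve hours can take it to damaging temperatures. Tissue itself absorbs only weakly at that wavelength.

I do ask myself whether ten minutes at 1.0 W/cm² could hurt the tumour without particles. I'd expect a rise of roughly a few degrees, generally well short of ablation. More decisively, your PBS mice get exactly the same irradiation, so whatever the laser does alone is already in the control mean and can't be credited to the particles. If background warmth helps the particles push the tumour past a damage threshold, that is part of their real benefit in this regimen.

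Randomisation takes care of systematic differences in starting tumours, the injection volumes match, and blinded weighing on a fixed day keeps the endpoint fair. So I'd expect the difference in mean weight to roughly match the true benefit of giving the particles.

With five mice per group, the estimate could land some way to either side by chance, but the large effect you'd want from a promising formulation should be visible. I'd go ahead, report the day 14 difference with its 95% confidence interval and the individual weights, and judge it against the smallest benefit that would justify further work.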